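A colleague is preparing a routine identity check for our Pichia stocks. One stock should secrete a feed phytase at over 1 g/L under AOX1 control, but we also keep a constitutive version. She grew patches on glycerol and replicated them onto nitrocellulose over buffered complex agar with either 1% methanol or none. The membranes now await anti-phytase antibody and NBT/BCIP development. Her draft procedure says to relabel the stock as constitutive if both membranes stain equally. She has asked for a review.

That rule could mislabel a correct stock. A strong AOX1 secretor can stain fully with no added methanol. The likely reason is that the promoter partly derepresses once cells leave glycerol, the membrane collects protein for hours, and the enzyme-amplified stain saturates. A small fraction of the induced output would then look maximal, and adding lower methanol doses would not recover the contrast.

I recommend this procedure instead.

1. Replicate the stock, a known strong AOX1 secretor and an empty-vector strain across 0–1% methanol, with close spacing between 0.01 and 0.3%. Incubate the methanol-free plates separately to keep vapor out.
2. Make the empty-vector strain the negative control, and expect the strong secretor to be dark everywhere. This is the most important change. If both stain, suspect endogenous phosphatase or nonspecific antibody binding.
3. Wash away the cells before immunostaining, since their phosphatases also convert NBT/BCIP. Develop all phytase membranes equally, and time any other antigen separately. Watch closely, because color can appear within 30 seconds.
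4. Choose the working dose from the stock's own response. About 0.2–0.3% is a reasonable start for a weak producer.
5. To show methanol dependence in this stock, measure diluted culture supernatants. On membranes, expect a gradient only from a weak secretor, at roughly 0.05–0.2%. Shorter incubation or a repressing glucose plate may restore contrast, but either needs a pilot.
6. Before calling expression equal, run Western blots of serially diluted supernatants from density-matched cultures with and without methanol.

The expectation of full staining rests on limited visual evidence, with the mechanism untested and vapor not excluded. Her separately incubated plates will show whether it holds here. It should not be extended to liquid yields, minimal media or repressing plates. Meanwhile, the stock should keep its label.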